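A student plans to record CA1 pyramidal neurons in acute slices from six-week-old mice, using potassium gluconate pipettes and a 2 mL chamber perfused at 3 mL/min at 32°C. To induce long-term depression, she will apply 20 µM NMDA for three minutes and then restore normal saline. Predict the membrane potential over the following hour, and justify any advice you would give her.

Model answer: The plan treats turning a tap as the end of exposure. However, a chamber empties of drug exponentially, and tissue lags behind it. Where excitation makes receptors more effective, a falling concentration may be enough to maintain the excitation.

This bath needs two minutes for 95% exchange even if well mixed. Meanwhile, depolarization relieves the magnesium block of NMDA receptors, so leftover agonist probably sustains the current. The cells should all depolarize at first, but expect some to recover and others to remain depolarized for good, in unknown proportions. Averaging the recovered cells would overstate how well neurons tolerate the treatment.

Washout alone is therefore an unreliable ending in young adult slices. She should switch directly from NMDA to 100 µM APV, a receptor antagonist, for five minutes before restoring saline, with 1.3 mM magnesium and 1 mM ascorbate in all solutions. APV must not arrive early, since blockade during induction prevents depression. She can then expect about four minutes of firing, a lasting return to near the resting potential, and depressed synaptic currents.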